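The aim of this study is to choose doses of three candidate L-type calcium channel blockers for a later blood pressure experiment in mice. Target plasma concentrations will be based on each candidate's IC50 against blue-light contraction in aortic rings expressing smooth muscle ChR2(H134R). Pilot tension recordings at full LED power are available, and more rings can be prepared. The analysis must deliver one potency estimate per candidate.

Pilot recordings will not inform dosing. Intense illumination alkalinizes cells and sustains contraction despite L-type block, probably through calcium entering via ChR2, so it could inflate the doses selected. We will first fit tension against irradiance with and without 1 µM nifedipine and calculate 1 − T(nifedipine)/T(control) throughout. IC50 values will come only from fresh rings stimulated where this fraction is at least 0.95, accepting submaximal force. Irradiance will exceed 0.1 mW/mm² only if intracellular pH proves stable. If substantial contraction survives the nifedipine control, we will dim the light and repeat.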